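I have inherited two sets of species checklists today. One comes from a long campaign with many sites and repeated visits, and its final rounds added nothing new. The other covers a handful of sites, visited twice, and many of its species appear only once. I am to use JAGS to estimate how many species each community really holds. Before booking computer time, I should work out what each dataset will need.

I would instinctively trust the big campaign to converge. Yet with data augmentation and a Beta(0.001, 1) inclusion prior, nearly complete surveys give JAGS its worst richness R-hats, from above 1.5 to infinity, because inclusion indicators rarely switch. Longer runs may not help. I will vary the starting indicators, inspect each richness trace, diagnose hyperparameters separately and report any sticking.

The small dataset should mix better, but its estimate will probably be wide and may be inflated. Good R-hat there will not make the count reliable.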